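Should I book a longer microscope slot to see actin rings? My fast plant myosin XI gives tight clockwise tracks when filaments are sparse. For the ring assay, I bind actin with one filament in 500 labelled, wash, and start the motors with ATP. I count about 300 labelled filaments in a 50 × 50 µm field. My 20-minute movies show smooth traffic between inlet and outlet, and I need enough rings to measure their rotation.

Use less actin before booking more time. Your density is 300/(2,500 × 0.002) = 60 filaments/µm², about four times the suggested 15. Such crowding apparently stabilises the streams that perfusion aligns, keeping filaments from peeling off into rings. Waiting may earn you only a few scattered ones. Try a quarter of the concentration and recount, since binding need not scale proportionally. Near 15, where filaments are just starting to move collectively, expect mature rings in around ten minutes. The optimum is only loosely established, so go back up slightly if filaments just circle independently.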